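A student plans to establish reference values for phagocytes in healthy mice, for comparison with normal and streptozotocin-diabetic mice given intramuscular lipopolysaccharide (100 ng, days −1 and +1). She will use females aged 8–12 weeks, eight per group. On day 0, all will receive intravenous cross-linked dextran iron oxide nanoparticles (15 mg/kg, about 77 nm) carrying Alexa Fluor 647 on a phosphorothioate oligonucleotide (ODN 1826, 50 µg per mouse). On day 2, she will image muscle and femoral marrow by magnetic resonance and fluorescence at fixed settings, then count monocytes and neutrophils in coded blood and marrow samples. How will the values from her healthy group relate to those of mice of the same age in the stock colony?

Her healthy mice still receive the probe, so the comparison depends on whether it is inert. Cross-linked dextran iron oxide is taken up by phagocytes, but at this dose the particle alone is unlikely to shift their counts much.

The dye's carrier matters far more. ODN 1826 is a CpG oligonucleotide and a potent agonist of mouse TLR9, and 50 µg is a typical adjuvant dose. Its phosphorothioate backbone resists degradation, and the particles deliver it into phagocyte endosomes, where TLR9 resides. It should provoke cytokine release, marrow mobilisation and increased myeloid production, plausibly exceeding the effect of 100 ng of intramuscular lipopolysaccharide.

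Her healthy group will therefore represent mice two days into systemic CpG stimulation and will not provide reference values for the colony. I would expect activated phagocytes, a larger myeloid share in blood and reduced mature neutrophil reserves in marrow, although absolute blood counts depend on timing and tissue recruitment. Particle distribution may change too, and the shared stimulation could obscure the lipopolysaccharide and diabetes effects. She should attach the dye directly to the dextran, or use a validated non-stimulatory linker, and check counts against uninjected colony mice.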